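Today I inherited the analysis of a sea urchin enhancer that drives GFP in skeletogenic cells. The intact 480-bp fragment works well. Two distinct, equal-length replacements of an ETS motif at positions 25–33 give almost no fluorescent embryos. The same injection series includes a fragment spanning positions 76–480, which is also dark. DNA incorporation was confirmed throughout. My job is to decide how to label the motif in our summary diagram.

I would hesitate over an activating arrow if the replacements silenced the enhancer while removal of the region left it working. That could mean local damage was disabling the rest, or that the deletion had taken away both an activator and a repressor.

But the fragment starting at position 76 already lacks the motif and its flanks, and it fails too. Removal and replacement agree, so the ordinary reading stands. I will label the motif as a supported activating input in the reporter and finish the diagram without ordering more constructs.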